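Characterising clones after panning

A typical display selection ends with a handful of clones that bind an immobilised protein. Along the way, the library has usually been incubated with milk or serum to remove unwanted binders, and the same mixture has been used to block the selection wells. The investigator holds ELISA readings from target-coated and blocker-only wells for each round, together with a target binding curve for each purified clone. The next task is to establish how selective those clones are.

Begin with the composition of the blocker. List its proteins and look for relatives of the target by fold as well as sequence, since modest sequence identity can conceal a similar surface. Any such relative is the first control to test, particularly if blocker-only wells gave high signals. Depletion does not guarantee that its binders were removed, and a surviving clone may bind it as tightly as the target while ignoring unrelated controls. Evidence on how often this happens is sparse, so measure it directly.

Titrate each clone against the purified homologue and the target, using one assay orientation and fitting model. For micromolar binders, use twofold steps from about 0.08 to 10 µM, extending downward if responses saturate. Test an unrelated protein at the top concentration, and run the unselected scaffold against the whole panel.

Express selectivity as Kd(homologue)/Kd(target), where a value near one means no discrimination. Homologue binding with the other controls negative suggests a shared epitope, whereas binding to unrelated proteins suggests stickiness. If the blocker contains no relative, prioritise homologues in the intended samples.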